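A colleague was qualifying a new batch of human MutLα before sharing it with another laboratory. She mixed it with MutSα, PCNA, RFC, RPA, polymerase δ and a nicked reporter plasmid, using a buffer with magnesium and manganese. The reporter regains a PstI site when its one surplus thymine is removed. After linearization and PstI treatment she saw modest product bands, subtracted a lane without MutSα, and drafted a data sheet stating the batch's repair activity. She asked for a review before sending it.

Repeat the assay beside a reaction from which only polymerase δ is withheld, leaving MutSα and all other ingredients in place. PstI incises the normal strand of an uncorrected +T site. Wherever MutLα has cut the thymine-bearing strand a few nucleotides away, the DNA can fall into product-sized pieces, so the draft may be counting incision as finished repair. Her control hides this because MutSα is needed to recruit MutLα.

The sheet should list 100 × cut DNA / (cut + full-length linear DNA) for both tubes, with the difference labeled as approximate synthesis-dependent repair. The artifact's size with her human proteins needs measuring. If nicking is responsible, endonuclease-dead MutLα should abolish the polymerase-free bands.

She should also drop the original subtraction. Yeast Msh2-Msh6 curbs strand displacement by polymerase δ, so its absence can overstate background. Human MutSα does not necessarily behave alike. She can test mispair dependence with a binding-defective MutSα equivalent to yeast Msh2-Msh6(F337A), then compare that tube with one lacking MutSα. More displacement without the complex would indicate suppression in her system.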